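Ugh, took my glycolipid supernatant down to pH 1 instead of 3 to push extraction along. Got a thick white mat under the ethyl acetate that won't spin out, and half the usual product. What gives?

Going to pH 1 is the likely cause. That mat is probably acid-denatured protein, perhaps with polysaccharide and cell debris, holding an emulsion with your missing product inside. It sits between the two liquids in density, so spinning just packs it at the interface. Acidic glycolipids such as rhamnolipids are already almost fully protonated at pH 3, so going to 1 gains you essentially nothing and builds more mat.

Keep the mat and both layers, because much of the product may be recoverable. I'd do this today, as standing in strong acid risks hydrolysis:

- Draw off the clear ethyl acetate and collect the mat separately. Bring the aqueous layer back to pH 3 with dilute NaOH and extract it once more, but expect little, as the water is probably already depleted.
- Break up the mat in about five volumes of ethanol or methanol. This collapses the emulsion and dissolves the glycolipid, so the protein should now pellet at 5,000 to 10,000 g for 10 minutes. Repeat once.
- Bring the pooled alcohol washes to roughly pH 5 to 6 and evaporate them. Take up the residue in water, adjust to pH 3 and extract with ethyl acetate.
- Wash all the ethyl acetate extracts with brine to remove acid, dry over sodium sulfate and evaporate below 40 °C.

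Before pooling, run a TLC of the mat extract, the first extract and a good earlier batch. Strong, normal spots from the mat confirm trapping. New spots or extra sugar staining at the origin suggest the second possibility, acid hydrolysis, which is likelier if the sample got warm, sat for hours, or contains acetylated or lactonic sophorolipids. That portion won't come back, so you would need to remove it on silica or start a fresh batch.

Next time, clear the supernatant well, add 1 to 2 M HCl with stirring to pH 3, and correct any overshoot with NaOH before adding solvent. Mix by gentle inversion. If product remains in the water, add another extraction or about 10% NaCl. About pH 3 suits rhamnolipids in minimal medium, but your optimum may differ, so if a mat still forms, try aliquots at pH 2 to 5 and compare how much reaches the solvent. Failing that, freeze-dry the supernatant and extract the solids with methanol.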